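Early effects can be erased while an experiment is still running. Gels containing bone precursor cells, mineralized and then implanted under mouse skin without a bone-inducing factor, can lose their mineral within about five weeks. A scan scheduled late for a stronger signal may find nothing.

Differences can also disappear by catching up. A sensitive T cell receptor induces the marker CD69 faster than a poor one, but the marker levels off, and after overnight stimulation the two may look alike.

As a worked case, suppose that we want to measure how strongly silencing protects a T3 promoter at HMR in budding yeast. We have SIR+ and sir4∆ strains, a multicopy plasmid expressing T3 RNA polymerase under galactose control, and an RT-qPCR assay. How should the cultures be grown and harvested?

We are again timing a triggered response, and waiting may erase the contrast. Protection could fade like the mineral, with SIR+ gaining ground like the poor receptor, so galactose-grown cultures would probably understate the barrier.

For the related T7 polymerase, HMR repression is about 200-fold at two hours but merely two- to threefold in continuous galactose. T3 needs its own time course. Pre-grow in 2% raffinose, add 2% galactose, and sample at 0, 0.5, 1, 2, 4 and 8 hours. Include a galactose-grown pair, whose ratio should be lower if T3 also escapes. Report repression at a stated early time, when sir4∆ is strong and SIR+ has barely risen.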